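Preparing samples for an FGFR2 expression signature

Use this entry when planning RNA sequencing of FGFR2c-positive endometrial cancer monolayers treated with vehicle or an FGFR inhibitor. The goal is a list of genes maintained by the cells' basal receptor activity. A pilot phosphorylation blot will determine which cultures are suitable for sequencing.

Most people would begin by starving everything to reduce background. That can suppress endogenous FGF2 and basal phosphorylation, leaving little for the inhibitor to block, even though added FGF2 works. The effect is documented in one endometrial line, and labs' findings disagree, so pilot yours.

1. Prepare cultures in 10% serum and cultures given 0.5% for 16 hours. This pairing exposes any loss before you pay for sequencing.
2. Incubate each for 30 minutes with vehicle or 300 nM infigratinib, both with and without 10 ng/mL FGF2, always including 5 µg/mL heparin sulphate. The inhibitor defines which signal counts, and FGF2 tests responsiveness.
3. Stain unstimulated cells from each medium for FGF2, to see whether their supply lasts.
4. Reserve the label "autocrine" until verified FGF2 knockdown in full serum lowers signal against a non-targeting control and FGF2 restores it, because serum could be providing the stimulus.
5. Sequence where there is basal activity to inhibit. Pick low serum if ligand and signal both remain, and 10% serum if starvation diminishes the signal.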